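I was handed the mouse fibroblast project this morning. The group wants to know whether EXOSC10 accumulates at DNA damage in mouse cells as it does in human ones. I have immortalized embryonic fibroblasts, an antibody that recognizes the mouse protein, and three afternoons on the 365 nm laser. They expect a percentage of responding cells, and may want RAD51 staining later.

A negative answer would be read as a species difference, so I need to be able to trust one. EXOSC10 is mainly nucleolar in human cells. If the same is true here, simply irradiating and staining could leave real stripes too faint to notice. I will stain undamaged fibroblasts first, and if nucleoli dominate, I will release the protein with actinomycin D. Otherwise I can skip the drug.

My starting point is 40 nM for one hour, which preferentially inhibits RNA polymerase I. Support for this is qualitative and comes from HeLa, so I must titrate in these cells for the lowest dose that dims nucleoli and brightens the nucleoplasm. Overshooting would give me another false negative, because recruitment seems to depend on polymerase II. Ethynyl uridine labelling will tell me whether nucleoplasmic transcription survives. Since the drug intercalates and stresses nucleoli, I also need to look at γH2AX with drug alone.

For the real runs, I will do the following.

1. I will add 10 µM BrdU the evening before.
2. An hour ahead of each dish's laser slot, I will add 2 µL of 40 µM actinomycin D to its 2 mL of medium, adjusted if my titration says so. Staggering will keep exposures equal, and any fresh imaging medium will contain the same dose.
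3. I will irradiate these dishes and one without drug.
4. I will fix at 30 minutes and stain for EXOSC10 and γH2AX.
5. I will divide the number of stripes carrying both signals by the number of γH2AX stripes and multiply by 100, using 20–30 cells per preparation in three independent runs.

Any human cells I compare will need an equivalent degree of release. My report should say that stripe brightness and timing may differ in untreated cells. The later RAD51 work gets separate dishes without actinomycin D.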